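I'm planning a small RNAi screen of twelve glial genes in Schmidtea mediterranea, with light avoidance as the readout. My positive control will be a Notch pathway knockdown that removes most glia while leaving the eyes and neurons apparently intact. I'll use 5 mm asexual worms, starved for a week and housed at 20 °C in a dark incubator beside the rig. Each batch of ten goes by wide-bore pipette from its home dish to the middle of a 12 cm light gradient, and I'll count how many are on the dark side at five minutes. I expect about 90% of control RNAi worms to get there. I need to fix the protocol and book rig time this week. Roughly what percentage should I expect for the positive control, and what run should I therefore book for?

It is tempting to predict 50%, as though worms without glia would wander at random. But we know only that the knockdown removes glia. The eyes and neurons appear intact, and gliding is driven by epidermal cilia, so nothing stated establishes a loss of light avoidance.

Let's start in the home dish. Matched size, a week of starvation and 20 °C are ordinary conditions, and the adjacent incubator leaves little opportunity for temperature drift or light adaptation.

Add a gentle pipette transfer, and every worm starts rested, with an easy task ahead. At a typical 1 mm per second it covers the 6 cm in a minute, so even a worm at a third of that speed finishes in time. We should expect the positive control to score near the controls' 90%.

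Would it do as well if it weren't rested? Nothing in the setup tells us, and the answer we have rests only on limited experimental evidence. After prolonged shaking under light, these knockdowns reach the dark late or not at all, while control worms cope. Poor clearance of transmitter is a suspected cause, and we can't assume that a few seconds of handling would have the same effect.

We'll therefore record a five-minute baseline, shake each batch for 20 minutes at 50 to 100 rpm with an LED lamp 25 to 30 cm away, and retest at once, scoring positions every minute. Let's book half a day for six batches each of knockdown and control worms, and use the measured drop to plan the twelve genes. We'll stagger the batches so that none has time to recover while waiting, and try the shaker on spare controls first to confirm that they tolerate it.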